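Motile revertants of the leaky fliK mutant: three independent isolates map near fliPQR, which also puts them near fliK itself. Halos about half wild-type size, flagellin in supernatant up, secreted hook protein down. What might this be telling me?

My best bet is second-site changes in fliK that partly restore the specificity switch. More flagellin and less secreted hook protein is what better switching predicts, and a leaky allele leaves something to repair or overproduce.

The other candidates are:

- A partly defective FliP, FliQ or FliR export pore could reduce hook protein export and favour switching, probably by slowing FliK's passage so that it has longer to act on the adjoining FlhB. This would be the interesting result. In rodless Salmonella the effect requires loss of the switch inhibitor Flk, so it may not apply to your strain.
- The classic fliK suppressors lie in the cytoplasmic domain of FlhB, which is worth checking if your mapping was coarse. Solid P22 linkage to fliPQR would exclude it.

Sequence all of fliK and its upstream region in the three isolates and the parent, along with fliOPQR. If those are clean, sequence the genomes. Rebuild each change in the original mutant to show that it is sufficient.

For anything outside fliK, combine it with an in-frame fliK deletion. Continued late secretion means a bypass, whereas its loss means the suppressor needs residual FliK, as a slow pore would. Score secreted FlgM or flagellin with a cytoplasmic lysis control, since bypass strains may barely swim.

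Hook lengths will help too. Shorter, more uniform hooks suggest improved FliK action, while polyhooks bearing filaments suggest switching without restored length control.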